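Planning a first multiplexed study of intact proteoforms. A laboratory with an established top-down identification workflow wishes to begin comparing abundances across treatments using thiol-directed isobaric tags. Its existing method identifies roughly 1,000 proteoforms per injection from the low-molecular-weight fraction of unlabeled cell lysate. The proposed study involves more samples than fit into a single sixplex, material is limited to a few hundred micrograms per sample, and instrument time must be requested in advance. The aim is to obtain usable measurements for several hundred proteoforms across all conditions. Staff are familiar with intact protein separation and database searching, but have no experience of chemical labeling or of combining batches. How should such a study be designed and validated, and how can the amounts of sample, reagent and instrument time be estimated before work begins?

Use several sixplexes linked by a pooled reference, and size the study from a pilot, since only cysteine-containing proteoforms with complete reporters are quantifiable.

1. Allocate five samples and one reference per sixplex, balancing treatments across batches, with at least four biological replicates.
2. Measure low-molecular-weight recovery, then budget 50–100 µg and one 0.2 mg iodoTMT vial per channel. Reduce, denature and label for one hour at 37 °C, pH 8, in darkness.
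3. Pilot equal and known ratios, seeking over 95% labeling and CVs below 20%. Acquire separate identification (25% CID) and reporter (80% HCD) scans, because intact proteoforms release reporters poorly at sequencing energies.
4. Multiply identifications (perhaps 700 with two scans) by the cysteine-containing fraction (roughly 0.4) and reporter completeness (roughly 0.6), substituting pilot values when available. Provisionally assume 150–200 quantified proteoforms per injection, adding fractions until the overlap between two pilot batches meets your target.

Twenty samples need four sixplexes. At six two-hour injections each, request four days and six reagent sets, including pilots and blanks.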